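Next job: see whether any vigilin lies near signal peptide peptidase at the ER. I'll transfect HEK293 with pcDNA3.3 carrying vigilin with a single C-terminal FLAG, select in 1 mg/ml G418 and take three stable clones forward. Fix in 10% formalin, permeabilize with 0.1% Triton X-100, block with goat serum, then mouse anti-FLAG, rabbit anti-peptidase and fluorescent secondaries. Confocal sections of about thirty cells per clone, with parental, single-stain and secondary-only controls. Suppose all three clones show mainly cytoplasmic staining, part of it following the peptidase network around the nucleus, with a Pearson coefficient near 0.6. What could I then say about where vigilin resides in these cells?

I'm wondering whether anything between transfection and imaging could manufacture this pattern. FLAG is small, and vigilin has no C-terminal membrane anchor or ER retrieval signal for it to mask. G418 acts on ribosomes, which matters for a ribosome-associated protein, but resistant clones inactivate it and are evidently translating well enough to grow. Overexpression could fill binding sites and enlarge the diffuse pool. That might alter the proportions, but wholesale misplacement seems unlikely when three clones give a distribution that suits an RNA-binding protein.

Next I consider the staining. Ten percent formalin is about 4% formaldehyde, usually with roughly 1% methanol, far too little to act as a methanol fixation. Triton removes lipid and could wash out unfixed soluble protein, exaggerating an ER-bound remainder. Here it follows crosslinking, and the abundant cytoplasmic signal argues against severe extraction. Goat serum suits mouse and rabbit primaries, and my controls cover stray FLAG staining, secondary background and bleed-through.

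Finally, the microscope blurs everything over roughly 250 nm laterally and more in depth. Cytosol and ER interleave below that scale, so even a free protein can give a substantial Pearson coefficient, particularly if I include the dark nucleus and background. Staining that follows the network is more informative than the 0.6 itself. This would undermine a claim of binding or specific enrichment, but my question is only whether some vigilin lies in that neighbourhood.

I could therefore say that FLAG-tagged vigilin is mainly cytoplasmic in these cells, with a portion overlapping peptidase-positive perinuclear ER at confocal resolution. That is consistent with an ER-associated pool, although it doesn't show molecular contact or mean that 60% of vigilin is there.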